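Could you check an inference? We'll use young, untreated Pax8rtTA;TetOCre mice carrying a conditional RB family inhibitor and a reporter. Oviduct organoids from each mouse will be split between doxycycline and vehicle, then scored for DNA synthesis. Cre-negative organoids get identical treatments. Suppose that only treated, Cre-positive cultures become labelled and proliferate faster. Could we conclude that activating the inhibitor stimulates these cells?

Most people would ask whether doxycycline itself alters growth, but your treated Cre-negative cultures answer that.

You're also using an uninduced system as a baseline. Such systems often keep some activity, which misleads when its consequences grow large enough to affect the measured outcome. This driver does recombine in thymic epithelium without doxycycline, despite a clean oviduct, and RB family inhibition then causes fatal overgrowth. Anyone following tumours in living mice therefore needs untreated thymus, and should choose tissues by potential harm as well as promoter expression.

Your comparison, however, takes place between two halves of one oviduct culture. The donor's thymus may well have recombined, but both halves share that history, and neither contains thymus. It can't create the difference between them.

So yes, you could conclude that activating the inhibitor increases proliferation in these organoids. Run the experiment as planned, pairing cultures by donor.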